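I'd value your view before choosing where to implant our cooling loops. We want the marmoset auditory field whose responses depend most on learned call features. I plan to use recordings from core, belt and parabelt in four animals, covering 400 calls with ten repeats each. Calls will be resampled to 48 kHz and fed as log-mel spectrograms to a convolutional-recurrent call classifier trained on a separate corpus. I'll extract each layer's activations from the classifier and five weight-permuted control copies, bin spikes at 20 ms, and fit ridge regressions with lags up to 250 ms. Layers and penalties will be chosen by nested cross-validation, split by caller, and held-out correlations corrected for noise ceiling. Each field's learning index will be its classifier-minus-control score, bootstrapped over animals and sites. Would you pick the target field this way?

The index measures learning only if the input preserves what the neurons respond to and the controls lack nothing except learned features. Resampling to 48 kHz discards sound above 24 kHz, which marmosets can hear, but retains the fundamentals and most call energy. Splitting by caller limits leakage, and ceiling correction addresses differences in reliability between fields.

The mel scale deserves a closer look because it reflects human hearing and spends much of its resolution below the roughly 5 to 10 kHz fundamentals of many marmoset calls. With 64 to 128 bands, spacing near 7 kHz is roughly 400 to 200 Hz. That blurs fine modulation, but it is under a tenth of an octave and preserves the main call contours. Both models also share this input, so it is probably a secondary limitation.

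Weight permutation is more troubling. It is most natural for feedforward networks, where shuffled filters still provide usable random features over the same time window. In a recurrent layer, memory and stability depend on how the weights are arranged. Shuffling preserves their distribution but can make activity fade quickly, saturate or become erratic. The control may therefore lose ordinary temporal integration along with its knowledge of calls.

That loss would not affect the fields equally. Lags up to 250 ms can supply much of the history that core needs, whereas parabelt may integrate for longer. Parabelt could then earn the largest index simply because only the intact network carries slow acoustic context. Five permutations would share the defect, and bootstrapping would not reveal it.

The risk of choosing the wrong field is credible enough to address before surgery, although its size is uncertain. Make one change: replace the permuted copies with untrained networks of the same architecture, scaled to give stable activity and memory comparable to the classifier's, and run them through the same selection and fitting. Implant the field that leads reliably against that baseline.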